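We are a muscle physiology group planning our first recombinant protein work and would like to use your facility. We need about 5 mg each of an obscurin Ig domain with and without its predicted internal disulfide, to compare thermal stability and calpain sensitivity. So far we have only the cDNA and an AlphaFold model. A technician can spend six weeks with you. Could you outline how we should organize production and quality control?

I'd make the wild type and a double cysteine-to-alanine mutant in parallel, as cleavable His-SUMO fusions. Before the visit, check that the model places the sulfurs about 2 Å apart, choose boundaries a few residues beyond the terminal strands, and order both plasmids. Obscurin is intracellular, so the bond may not form in muscle.

Use week one for expression trials in SHuffle and BL21(DE3), inducing with 0.2 mM IPTG overnight at 18 °C. In weeks two and three, grow 2 L of each and purify by nickel affinity, tag cleavage, reverse nickel and size exclusion. If the mutant is insoluble, use reduced wild type.

If oxidation is poor, try a glutathione redox buffer or periplasmic expression. Cysteines buried in a folded Ig domain can resist oxidants, so also test an aliquot overnight in 0.3% hydrogen peroxide with 1 mM CuCl₂ as a catalyst, without reductant or EDTA. Start at 4 °C, use room temperature if needed, and finish with size exclusion in buffer with 1 mM EDTA.

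Week four is for quality control. Aim for 95% purity, a single monomer peak and a folded circular dichroism spectrum. Confirm the disulfide by a 2 Da loss in intact mass and by Ellman's assay under denaturing conditions. Copper with peroxide can damage side chains and bias both comparisons, so check for 16 Da additions.

That leaves week five for melts and digests, and week six for repeats. Calpain buffers usually contain reductant, which could open your disulfide, so desalt the enzyme just before use, confirm its activity on casein, and check that the bond survives a mock digest. Digest well below both melting temperatures, or you will mainly measure unfolding.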